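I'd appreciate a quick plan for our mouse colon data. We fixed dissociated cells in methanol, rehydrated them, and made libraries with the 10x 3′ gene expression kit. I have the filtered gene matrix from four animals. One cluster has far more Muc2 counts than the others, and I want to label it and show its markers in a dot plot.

Use the gene matrix as it is. Totals need a closer look in probe-based assays such as Flex, where several very unequal probes are summed and one may carry the gene. Your cells were fixed, but the 3′ kit captures poly(A) tails, so there are no gene-specific probes to filter or average.

Remove poor cells and doublets, normalize for library size, and log-transform. Check that the cluster appears in each animal and also expresses Tff3 and Fcgbp. If so, label it as goblet cells, and plot mean expression and the fraction of positive cells.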